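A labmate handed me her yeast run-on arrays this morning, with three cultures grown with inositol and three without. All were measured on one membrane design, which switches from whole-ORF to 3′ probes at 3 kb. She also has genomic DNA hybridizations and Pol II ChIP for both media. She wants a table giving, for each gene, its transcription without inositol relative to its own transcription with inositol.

Do I need the ChIP data to adjust anything first? I would if she were asking whether one gene is transcribed more than another. Run-on values sink with ORF length more than polymerase occupancy does, so for that question I would fit both length curves within each probe class and take away their difference.

Her table, though, compares every gene with itself. Its length and probe are the same in both media. If they make the signal some constant factor too high, that factor appears above and below the fraction line and cancels. The same goes for any step at 3 kb. An adjustment would gain her nothing, and fitting it separately for each medium could add noise.

So I'll do the ordinary analysis. I'll divide by genomic DNA, normalize across membranes, and take log2 values. For each gene I'll subtract the mean with inositol from the mean without, test the difference using the replicates, and control the false discovery rate. I'll flag spots near background and label the column as a within-gene log2 fold change.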